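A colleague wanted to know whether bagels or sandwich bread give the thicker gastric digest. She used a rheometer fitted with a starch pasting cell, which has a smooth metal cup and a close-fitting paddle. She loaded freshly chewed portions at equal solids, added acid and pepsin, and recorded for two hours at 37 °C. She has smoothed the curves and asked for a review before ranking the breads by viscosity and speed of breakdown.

A ranking from these curves could mistake poor mixing for a property of the bread. Chewed bread holds together, and a paddle in a smooth cup can carry it around intact, on a rheometer just as in a Rapid Visco Analyser. The size and direction of the viscosity error are unknown, so she should repeat the runs.

She should keep the full paddle and attach three thin vertical baffles to the wall, 120° apart, giving the lump something stationary to break against. Plastic strips of 1 × 1 × 50 mm suit the Rapid Visco Analyser, but hers must be sized to leave about 1 mm of clearance. Since this transfer is untested, she should check free rotation and resistance to warm acid, look for a riding lump in a pilot, and wet-sieve the neutralised digest that day.

She should also stop smoothing. Brief spikes probably mark fragments catching, so their disappearance suggests which bread disintegrates sooner. The final baseline gives viscosity, which is only comparative in the modified cell.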